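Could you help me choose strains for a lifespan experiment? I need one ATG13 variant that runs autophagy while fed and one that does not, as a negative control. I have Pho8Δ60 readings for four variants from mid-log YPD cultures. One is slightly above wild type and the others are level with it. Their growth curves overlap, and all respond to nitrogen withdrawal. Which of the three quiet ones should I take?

Don't choose yet, because any of the three could be active. Fast-growing cells share their activated Pho8Δ60 among daughters and retain only about two hours' worth. Overlapping growth curves just mean that every strain's signal is pushed equally far toward background. Your starved cells stopped dividing, so they never faced that problem.

1. Grow three log-phase cultures per variant and wild type, ideally in synthetic medium. Sample at OD600 0.3.
2. Split them, and give one part a ninth of its volume of fresh 2 M hydroxyurea in medium. The resulting 200 mM halts division so that enzyme can build up. Keep the other part growing.
3. Collect 15–20 OD units after four and eight hours, and normalize activity to protein.
4. Check that growth slowed, wild-type activity stayed flat, and Sch9 Thr737 remained phosphorylated, showing that TORC1 is still on.

Take a variant that climbs as your active strain and one that stays flat under arrest as your control. This approach rests on a single hyperactive allele, so check both choices for autophagic bodies by electron microscopy in drug-free pep4Δ cells.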